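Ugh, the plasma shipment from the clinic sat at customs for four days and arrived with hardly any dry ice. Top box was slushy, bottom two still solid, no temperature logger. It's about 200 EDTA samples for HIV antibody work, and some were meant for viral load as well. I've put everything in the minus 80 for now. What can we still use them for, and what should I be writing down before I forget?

They should all be fine for antibody binding and neutralization, since IgG tolerates a cold partial thaw well. The two solid boxes should also be fine for viral load. HIV RNA in EDTA plasma survives a few days refrigerated and a few freeze-thaws, so even the slushy box is probably usable for research if flagged. For clinical decisions or trial endpoints, ask the testing lab about its acceptance criteria, and use backup aliquots or redraw if needed.

Write these down today:

1. Record the dispatch, customs, arrival and freezer times, plus the waybill number.
2. Note the dry ice packed and remaining, and photograph the packaging.
3. List each box's position, condition and sample IDs, including whether any tubes were fully liquid.
4. Note leaks, loose caps and damaged labels, and add one thaw to the top box's inventory records.

Tell the PI and clinic, file a deviation, and ask the courier whether they added ice. If the clinic kept duplicates, comparing five to ten from the top box, including some low viral loads, would be a useful check. Agreement within about 0.3 log is reassuring.

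At the next thaw, mix well, spin out precipitate and aliquot, taking the viral load portion before any heat inactivation. Carbon dioxide from dry ice can acidify samples, so give them a few days in the freezer first.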